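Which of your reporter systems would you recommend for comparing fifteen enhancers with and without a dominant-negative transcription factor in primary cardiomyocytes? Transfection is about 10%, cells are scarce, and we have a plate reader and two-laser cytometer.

I'd use a dual luciferase system, with each enhancer driving NanoLuc from a minimal promoter and a constitutive firefly plasmid for normalization, provided your plate reader measures luminescence. It is sensitive enough for a few hundred to a thousand transfected cells per well and avoids detaching large, fragile, autofluorescent cardiomyocytes.

Start with 10,000 to 20,000 cells per well in white 96-well plates and about 100 ng of DNA: 50 ng reporter, 20 ng firefly and 30 ng dominant negative or empty vector. Read at 48 hours. Fifteen enhancers, a promoter-only control and a known responsive enhancer, in both conditions and in triplicate, take 102 wells, so keep each pair on the same plate. Repeat across three independent isolations.

Pilot the two controls first, aiming for signal at least tenfold above untransfected wells. Compare NanoLuc/firefly ratios within each isolation, but inspect raw firefly too, because a dominant negative that changes your normalizer shifts every result. If cells are too scarce, move to 384-well plates.

Flow with GFP reporters and a transfection marker is better if fibroblasts are abundant, since they may transfect preferentially and you can gate on cardiac troponin T. Check your lasers first, as a 488/640 nm instrument excites mCherry poorly. For adult cardiomyocytes, or if the pilot signal is too weak, use adenoviral delivery with luciferase or imaging.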